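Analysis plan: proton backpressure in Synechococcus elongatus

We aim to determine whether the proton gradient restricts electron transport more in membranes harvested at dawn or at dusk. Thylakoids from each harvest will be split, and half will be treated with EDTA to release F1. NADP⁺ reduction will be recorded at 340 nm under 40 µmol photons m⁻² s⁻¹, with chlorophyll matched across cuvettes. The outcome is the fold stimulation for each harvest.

Fold stimulation will be calculated as the stripped rate divided by the unstripped rate, with both measured after phycobilisome reconstitution. The uncorrected ratio would understate backpressure because EDTA also detaches these antennae, which can make a twofold effect look like a gain of one third. Matching chlorophyll offers no protection, since phycobilisomes contain none.

Stripping will use 10 mM EDTA for one hour at 4 °C, followed by sonication and two washes into buffer with 10 mM MgCl₂. All samples will then receive purified phycobilisomes, starting near 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in 1 mL. Binding will proceed for 20 minutes in darkness at room temperature before pelleting. Only dark-corrected rates that no longer respond to extra antennae will enter the analysis.

These amounts derive from Synechocystis and may not transfer. We will therefore validate each harvest against reconstituted, unstripped membranes containing 2 mM ADP, with and without 5 µM FCCP. Immunoblots for F1 and phycobiliproteins will help distinguish incomplete stripping from poor rebinding.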